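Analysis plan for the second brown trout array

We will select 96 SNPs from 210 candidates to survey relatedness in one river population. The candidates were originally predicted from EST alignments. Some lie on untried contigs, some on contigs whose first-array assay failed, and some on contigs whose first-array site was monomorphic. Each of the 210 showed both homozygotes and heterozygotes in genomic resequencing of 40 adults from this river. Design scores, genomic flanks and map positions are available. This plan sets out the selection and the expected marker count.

Contig history matters when transcript reads are the only evidence for a candidate. In that case, a monomorphic result warns that the same erroneous reads or rare haplotype may be behind the contig's other predictions, and such contigs belong below untried and failed ones.

Here, every candidate has already been seen to segregate in genomic DNA from the target population. Its validity no longer depends on the EST alignment, so a monomorphic neighbour gives no reason to demote it. We will select on ordinary design criteria, with no penalty for contig history.

1. We will check the resequencing genotypes for quality and remove likely paralogues, including sites with observed heterozygosity above about 0.9.

2. We will design oligos against the genomic flanks, avoiding known variants and repeats. Where an earlier assay failed, the new design will avoid its oligo sites.

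3. We will rank the remaining candidates by design score, since assay conversion is the main uncertainty left. Among similar scores, we will prefer higher minor-allele frequency, which is more informative about relatedness. Sites requested for their gene annotation will face the same criteria.

4. We will take the best 96, using at most one per contig and spreading them across the map to limit redundancy.

5. We will forecast the marker count as 96 multiplied by assay success and by the polymorphic fraction of working assays. The first array supplies a provisional success rate. The polymorphic fraction should be close to one in all three contig groups, because these sites are known to vary.

6. We will include some of the resequenced adults on the array to check genotype agreement, and report success and polymorphism with binomial confidence intervals. If a site appears monomorphic despite the inclusion of known carriers, we will inspect its clustering and the sample identities.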